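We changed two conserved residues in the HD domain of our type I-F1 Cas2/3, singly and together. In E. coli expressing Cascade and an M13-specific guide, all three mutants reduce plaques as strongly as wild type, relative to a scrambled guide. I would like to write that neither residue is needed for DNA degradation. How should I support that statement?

That statement could declare dead nucleases active. Type I-F1 Cascade can suppress M13 without Cas2/3, so test Cascade with your guide alone. If it protects equally, your plaques reveal nothing about either residue.

Then transform each strain separately with multicopy target and non-target plasmids, plating with inducer and selection for all plasmids in at least three independent experiments. Divide non-target by target colonies per microgram. Cascade partly interferes here too, so credit mutants only with the excess over Cascade alone, provided wild type clearly exceeds that baseline beyond replicate scatter.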